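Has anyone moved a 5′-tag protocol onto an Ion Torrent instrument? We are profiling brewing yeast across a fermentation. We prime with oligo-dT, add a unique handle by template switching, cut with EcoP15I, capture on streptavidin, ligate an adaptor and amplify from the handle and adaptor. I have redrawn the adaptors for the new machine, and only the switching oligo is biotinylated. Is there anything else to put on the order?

Add 5′ biotin-TEG to your oligo-dT primer, and use that same group on the switching oligo. Left unmodified, the primer can generate byproducts carrying its own sequence. These arise during library preparation, so changing sequencers won't remove them.

Your beads will now also collect poly(A)-end fragments, but those have no switching handle and should drop out during PCR. Just keep that handle off the oligo-dT primer.

Support for this is only qualitative. Try both primer versions on one RNA sample and compare the share of raw reads containing the primer, searching both orientations.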